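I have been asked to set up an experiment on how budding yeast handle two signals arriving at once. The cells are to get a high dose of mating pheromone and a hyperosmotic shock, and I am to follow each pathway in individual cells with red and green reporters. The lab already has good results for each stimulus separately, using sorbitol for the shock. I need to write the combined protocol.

What catches my eye is that sorbitol has only been tried here without pheromone. That tells me little about survival with both. With 10 µM alpha factor, I could lose a third of my cells in two hours in 1 M sorbitol, but probably only a twentieth in 0.75 M KCl. The casualties can shine red and would pass for cells that chose one pathway.

I will therefore make normal-strength synthetic complete medium with 1.5 M KCl (1.12 g per 10 mL) and 20 µM alpha factor, then mix it 1:1 with log-phase MATa culture.

The mechanism is unknown and the evidence covers few conditions, so I need a pilot with neither stimulus, each alone, and both. I will score several hundred cells with 0.01% methylene blue beforehand, at two hours and at my endpoint. If the blue share far exceeds a twentieth, the controls will suggest which dose to reduce. Reporter-free cells will show me any false red signal. My analysis will omit dead cells, identified separately from the reporters, and say what fraction they were.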